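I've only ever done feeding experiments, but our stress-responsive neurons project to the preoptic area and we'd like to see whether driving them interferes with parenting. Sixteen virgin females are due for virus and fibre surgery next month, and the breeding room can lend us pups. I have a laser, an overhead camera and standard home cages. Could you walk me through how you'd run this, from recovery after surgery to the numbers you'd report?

I'd run a home cage pup retrieval test with eight opsin females and eight fluorophore controls, all receiving identical light. I'm assuming ChR2 with fibres over the preoptic terminals. Test on three consecutive days with the light on, off, then on. Don't prescreen with pups or record a baseline first, because even one unstimulated encounter can establish parenting that stimulation no longer overrides. That may not hold for your circuit, so pilot both orders if you can get extra mice.

Allow five to six weeks for terminal expression, and use that time to get pup exposure approved and births scheduled. In the last week, habituate the females to handling and tethering without pups for three days, and house them singly with nesting material for at least 48 hours.

- Start with 473 nm light at 5 to 10 mW from the fibre tip, using 10 ms pulses at 20 Hz. Measure power daily and shield the connector.
- Test at a consistent time under dim light. Remove the hopper, connect the cable, allow 15 minutes to settle, then on light days film five minutes of stimulation without pups to catch freezing or escape.
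- After a rest, place two warm, recently fed pups aged one to four days far from the nest. Stimulate from pup entry in cycles of 20 seconds on and 10 off to limit heating. Record for five minutes from first snout contact, then remove the pups to limit practice.
- Stop immediately at any attack, remove the pups and euthanise any that are injured.

Afterwards, run a real-time place preference test and your usual feeding assay to check for aversion and general disruption. Perfuse 90 minutes after a final stimulation, and verify expression, placement and Fos blind.

Make retrieval latency your primary outcome, testing the group by session interaction in a mixed-effects Cox model with failures censored at 300 seconds. Check that controls improve, and keep going if day one looks flat, since a deficit may only show on day three. Compare groups on day two for lingering suppression. Also report pups retrieved, attacks, sniff latency and bout length, time in the nest with pups, grooming, crouching, nest building and distance travelled, showing every mouse. Eight per group will only detect large effects, and about fifteen would be safer.

Add a side camera, even a phone, because crouching is hard to score from above.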